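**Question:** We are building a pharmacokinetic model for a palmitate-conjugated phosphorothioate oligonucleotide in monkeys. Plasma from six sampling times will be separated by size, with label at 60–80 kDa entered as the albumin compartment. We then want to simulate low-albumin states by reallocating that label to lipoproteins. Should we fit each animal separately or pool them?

**Best answer:** Before choosing, notice that your compartment is defined by a position but named after a molecule. Whatever else occupies that position gets absorbed into the estimate. In magnetic resonance spectra of mouse lumbar cord, for instance, the peak conventionally called myo-inositol is probably mostly glycine, which resonates beside it.

Your model would likewise award albumin any drug held by similarly sized proteins, and could exaggerate the transfer to lipoproteins. Neither fitting scheme would expose that.

In mice lacking albumin, this type of conjugate remains at 60–80 kDa. Histidine-rich glycoprotein, a scarce but tight binder of the oligonucleotide itself, is an unconfirmed explanation, and monkeys may differ.

Rename the compartment by its size. Measure concentration and Kd for monkey albumin, that glycoprotein, transferrin and lipoproteins. At trace levels, give each a weight w = C/Kd and a share w/(1 + Σw), allowing for saturation of scarce carriers at therapeutic doses. Check those shares by depletion and add-back before fitting anything as albumin-bound.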